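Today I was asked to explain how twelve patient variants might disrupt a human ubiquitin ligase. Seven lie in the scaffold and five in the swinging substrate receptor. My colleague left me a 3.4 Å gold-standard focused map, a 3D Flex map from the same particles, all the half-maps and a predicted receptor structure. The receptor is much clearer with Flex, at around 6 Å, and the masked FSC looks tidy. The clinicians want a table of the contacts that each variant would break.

Every contact I list will depend on the density being real, and the masked curve cannot assure me of that. One deformation model produced both Flex halves, so they may contain correlated noise. If it is mostly in the solvent, masking removes my best warning. Noise substitution will not replace looking, since it addresses correlation caused by the mask.

1. I will keep the focused reconstruction as my control. For each pair of unfiltered half-maps, I will calculate FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), summing their Fourier coefficients within each shell. I will do this unmasked, then with one common tight mask.

2. The deciding step is to follow the unmasked curves right to Nyquist. An earlier fall is normal. A late plateau, bump or rise missing from the control suggests overfitting, and I will record where it begins. If both show it, I will look for duplicates or another common cause.

3. I will compare density and local resolution between maps, treating scaffold and receptor separately.

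4. If the curve is clean and the density improves, I can refine against Flex to its local resolution, though bias is still possible.

5. If it is suspect, I will disregard detail at or finer than the onset. Provided the receptor's resolution is clearly coarser, I will filter Flex to 6–7 Å and fit the prediction with distance restraints. The full ligase will then be refined against the focused map, with reference restraints retained. The artifact's effect on protein density is not established, so attractive Flex side chains will not change that choice.

6. I will check the fitted helices against the filtered density, calculate the model-map FSC against the focused map, and report the masked and unmasked half-map curves.

My table will name the map behind each entry. Scaffold variants get specific contacts where trustworthy density shows them. Receptor variants get only a location and a tentative mechanism, because 6 Å does not resolve side chains.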